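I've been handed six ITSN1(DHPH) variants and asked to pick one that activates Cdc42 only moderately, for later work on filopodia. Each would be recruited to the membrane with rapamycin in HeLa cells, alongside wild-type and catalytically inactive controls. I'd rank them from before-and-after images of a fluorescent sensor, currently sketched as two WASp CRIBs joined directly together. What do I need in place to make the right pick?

My choice will only be as good as my ability to tell a middling response from a full one. The sketched sensor is a poor basis for that, because directly joined WASp CRIBs are already membrane-bound in unstimulated HeLa cells expressing a recruitable activator. I'd be ranking variants by the further movement of a probe that had relocated before the assay began.

I'll use dimericTomato carrying one WASp CRIB. It partly relieves the resting binding, and its response is roughly twofold that of the simple single domain, leaving more room to see intermediate effects.

Every variant gets 100 nM rapamycin for about five minutes. I'll compare cells with similar sensor expression and activator recruitment, and reject any whose membrane marker reveals a shape change. The score is 100 × (1 − after/before), using cytosolic intensities with background removed. Wild type should clear about a third of the signal, and the inactive control will define the floor.

The variant that reproducibly falls nearest the middle of that range goes into the filopodia experiments.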